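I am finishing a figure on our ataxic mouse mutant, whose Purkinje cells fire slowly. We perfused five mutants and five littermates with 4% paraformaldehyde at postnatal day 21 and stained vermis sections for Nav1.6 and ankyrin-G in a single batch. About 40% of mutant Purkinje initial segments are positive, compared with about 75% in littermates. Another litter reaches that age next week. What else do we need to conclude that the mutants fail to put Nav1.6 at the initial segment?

Publishing now could mistake poorly detected Nav1.6 for missing Nav1.6. Your littermates should be close to 100%, and paraformaldehyde or a weak antibody can undercount genotypes differently even within one batch. Both groups may prove almost fully positive, so hold off on claiming lower levels too.

Use next week's litter to restain. Follow PBS perfusion with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, postfix overnight, cryoprotect, and cut 20 µm sections. Screen Nav1.6 antibodies and dilutions on littermates until almost no segments are negative, then co-label with Kv1.2 overnight at room temperature.

Let the Kv1.2-positive pinceau identify each segment, after checking that mutants form pinceaux. Keep ankyrin-G for length measurements, as its dense granule layer signal confuses identification. Your value per mouse is 100 × Nav1.6-positive segments / pinceau-identified segments.

Whether fixative or antibody matters more is unsettled, and trying the new antibody and landmark on your old tissue will help you tell. Given the slow firing, record sodium current whatever the counts show.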